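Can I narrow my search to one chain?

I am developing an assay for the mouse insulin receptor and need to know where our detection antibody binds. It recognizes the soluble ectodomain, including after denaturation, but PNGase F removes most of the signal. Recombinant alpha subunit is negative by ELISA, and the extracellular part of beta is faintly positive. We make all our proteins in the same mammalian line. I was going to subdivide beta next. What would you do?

Binding of a glycan-reactive antibody to a small domain does not require binding to the subunit that contains it. Your blank alpha wells therefore cannot exclude alpha's domains, and using one cell line does not change that. Altered exposure or sugar processing might be responsible, but neither is established, and there are too few examples to give you odds.

Obtain the individual domains from both chains, buying any that are available. Run dilution series on them together with both subunits and the ectodomain, using your antibody's original isotype and controls for each domain.

For any domain that binds, disable every N-glycosylation site individually, whether it carries oligomannose or complex sugars. Integrate each binding curve and divide by the unmutated domain's value. Clear drops give you a shortlist.

Carry that shortlist into the whole ectodomain as separate and combined mutations, and try deleting the region too. If binding persists, your fragment hit may be incidental, or other glycans may substitute. If all domains are negative, work in the intact dimer, since the epitope could bridge its halves.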